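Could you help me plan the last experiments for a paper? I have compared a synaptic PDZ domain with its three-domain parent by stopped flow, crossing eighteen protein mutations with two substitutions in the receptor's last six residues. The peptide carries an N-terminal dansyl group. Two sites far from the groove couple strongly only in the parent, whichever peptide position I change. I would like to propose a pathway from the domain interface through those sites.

Both substitutions sit in the same six-residue fragment, with the same dye near the groove, so their agreement leaves the ligand's contribution untested. Such couplings can disappear with a longer tail that binds just as tightly, making parent and isolated domain look more alike. Your pathway claim has to wait for that comparison.

1. Order roughly fifteen residues of the native tail, with matching label and substitutions.
2. Remeasure both constructs, including wild type, your two sites and several uncoupled sites.
3. Inspect the traces, because two phases may become one. Obtain Kd = koff/kon from phases of the same conformation, and report your choice.
4. Compute RT ln[(Kd of protein mutant × Kd of peptide mutant)/(wild-type Kd × double-mutant Kd)], stating that negative values mean more than additive weakening.
5. Take parent minus isolated for each length, with replicates and propagated errors. Gaps under about 0.2–0.3 kcal/mol are unconvincing.

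Build the mechanism on differences that persist, and report the others as peptide-specific. They need not be artifacts. Extension also moves the dansyl group, so distinguishing length from dye requires relocating it or competing with unlabeled peptides of both lengths.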